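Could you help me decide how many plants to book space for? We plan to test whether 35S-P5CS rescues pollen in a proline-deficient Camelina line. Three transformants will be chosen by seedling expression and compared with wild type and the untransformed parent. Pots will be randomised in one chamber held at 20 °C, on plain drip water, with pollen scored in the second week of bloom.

Heat damage is the usual fear with pollen, but your chamber removes it.

The numbers depend more on whether a trait selected in youth persists into maturity. If it doesn't, extra replicates only give a more precise measurement of effectively untreated material.

In Arabidopsis, 35S-P5CS can apparently fall silent around flowering, and proline drops to the mutant level. Should Camelina do likewise, you would wrongly count three lines as evidence against rescue, or discard them all. Watering with mild salt can restore floral proline in Arabidopsis without evidently aggravating the pollen defects. That rests on one group's work and has no known mechanism, so both problem and remedy are only possibilities in your species.

Book a pilot first. Five genotypes, with and without salt, at three plants each, makes thirty pots. Give the salted half 100 mM NaCl twice weekly from the onset of flowering, and measure transgene expression and proline in each plant's inflorescences. Reduce the dose if wild-type pollen formed during treatment is abnormal.

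If expression and proline stay high on water, size the main run without salt. If they fall, and salt lifts proline well above the salted parent and near unstressed wild type, reserve double the space and keep both regimes.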